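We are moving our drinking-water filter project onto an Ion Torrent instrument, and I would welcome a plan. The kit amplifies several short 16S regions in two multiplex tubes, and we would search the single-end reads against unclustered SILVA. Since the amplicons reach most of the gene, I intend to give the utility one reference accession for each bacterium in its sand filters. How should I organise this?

Start by finding what your kit can distinguish. Multiple regions greatly reduce ties, but six spanning about 80% of the gene single out only around 40% of unclustered Greengenes entries. Your kit and SILVA need their own figure, so do not assume uniqueness.

Run your primers against SILVA in silico, cut products to your usable read length, and count entries that match no other across all regions. Agree the deliverable from that number. Then fit the regions jointly and send the utility groups, each with its effective candidate count, the exponential of Shannon entropy.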